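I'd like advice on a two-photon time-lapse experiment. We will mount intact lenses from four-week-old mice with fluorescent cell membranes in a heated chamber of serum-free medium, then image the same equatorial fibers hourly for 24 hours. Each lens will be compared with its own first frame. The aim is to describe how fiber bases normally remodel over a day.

Put 1 ng/mL FGF2 in the chamber from the start. Otherwise, you will film fibers losing their hexagonal bases and growing extra protrusions through serum-free culture, and comparing with the first frame will make that look like development. Avoid explant doses, since even 5–25 ng/mL packs the tips more tightly.

Afterward, stain these lenses and freshly fixed ones with phalloidin, and compare each zone. FGF2 also suppresses normal lamellipodia in just-detached fibers. If you need those and they're missing, try less. If the zones you're following match fresh tissue, analyze the movies.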